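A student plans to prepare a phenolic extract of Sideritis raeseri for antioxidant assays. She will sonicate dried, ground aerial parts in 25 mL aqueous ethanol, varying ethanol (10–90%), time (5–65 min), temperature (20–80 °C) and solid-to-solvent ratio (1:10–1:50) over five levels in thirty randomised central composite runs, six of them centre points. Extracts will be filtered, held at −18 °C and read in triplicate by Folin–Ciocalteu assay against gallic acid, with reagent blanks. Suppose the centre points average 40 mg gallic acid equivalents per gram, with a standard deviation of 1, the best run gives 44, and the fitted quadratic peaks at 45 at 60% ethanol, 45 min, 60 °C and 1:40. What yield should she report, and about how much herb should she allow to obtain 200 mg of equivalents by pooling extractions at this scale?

The Folin–Ciocalteu assay measures how strongly an extract reduces the reagent, relative to gallic acid. Phenolics respond unequally and other reducing substances contribute, so the result is expressed in gallic acid equivalents (GAE). Her target is in those same units, so no correction is needed.

A central composite design fits a curved surface to all the runs, with the centre points estimating repeatability. The fitted peak is a prediction for conditions she has not necessarily run, and it can be slightly optimistic. That would matter if it lay outside the tested region or far above the measurements. Here, all four settings lie inside their ranges, and 45 mg/g is only one standard deviation above the best observed value of 44. Using one figure in place of the other changes the herb requirement by about 2%.

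She should report a predicted optimum of about 45 mg GAE per gram of dried herb at 60% ethanol, 45 minutes, 60 °C and 1:40, alongside the best measured yield of 44 mg/g. Her first three extractions at the optimum, assayed before pooling, will supply a measured mean and standard deviation.

At 45 mg/g, 200 mg requires 200 ÷ 45, or about 4.4 g of herb. Each 25 mL extraction at 1:40 takes 0.625 g and gives about 28 mg GAE. Seven would give about 197 mg, just short, so she should allow 5 g of herb in eight extractions, using 200 mL of solvent. That should provide roughly 220–225 mg GAE, leaving about 10% for sampling and handling losses.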